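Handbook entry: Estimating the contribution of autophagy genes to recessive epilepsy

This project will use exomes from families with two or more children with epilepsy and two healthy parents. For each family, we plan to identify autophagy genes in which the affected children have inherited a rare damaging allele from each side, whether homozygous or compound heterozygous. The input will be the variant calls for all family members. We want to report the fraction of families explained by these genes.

A variant list is a caller's interpretation of aligned reads, and it can omit an allele that a person carries. This has happened to a parent's ATG12 splice-region allele, which a neighboring single-base run may have obscured. Requiring a call in each parent then removes the gene despite correct calls in the children, and every family lost this way lowers our estimate.

1. Find compound-heterozygous candidates from the affected children alone. List genes where they share at least two heterozygous variants with allele frequencies below 0.01. Parental omissions cannot affect this list. Run the homozygous search alongside it.
2. Include splice-region variants and genes without a disease association, since either can hold the cause. Then extract the autophagy genes.
3. Add parental origin, retaining pairs with a variant called in neither parent. These are the pairs that a strict filter would silently lose.
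4. Before rejecting one, look at both parents' aligned reads at that position. This is a practical way to look for an allele that never reached the list.
5. Confirm segregation by Sanger sequencing, because the two variants must lie on opposite copies of the gene. Test suspected splice effects in RNA before treating them as damaging.
6. Check our own pipeline, where such losses could be rare or appreciable. In an already sequenced family, list well-supported rare variants shared by the children but absent from both parents' calls, and inspect the parental reads. One clear carrier is enough to stop using parental calls as a hard filter.
7. Divide the number of families explained by a confirmed biallelic autophagy genotype by the number analyzed, counting each family once.

Regardless of the outcome of step 6, enter a family as unexplained only after it has been through steps 1 to 5.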